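Fitted parameters pay for errors in the assumptions around them. A voltage-sensitive dye may be calibrated against voltages calculated from borrowed ion permeabilities. If the sodium and chloride values are too large, the voltage scale contracts and the dye appears oversensitive, though the curve stays smooth.

Similarly, dividing a rodent's pause after eating by its meal size forces the relationship through zero. Any baseline pause is then attributed to the food, exaggerating the effect of small meals. Neither calculation tests what it has assumed.

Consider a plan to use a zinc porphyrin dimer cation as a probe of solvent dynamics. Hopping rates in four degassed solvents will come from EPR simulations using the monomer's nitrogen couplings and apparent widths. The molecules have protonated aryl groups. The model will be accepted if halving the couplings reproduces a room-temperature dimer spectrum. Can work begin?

The apparent width corresponds to the borrowed permeabilities or the zero intercept, and the rate must pay for it. Unresolved protons contribute to this width, and hopping averages them. Rates will probably be overestimated, and differences in that error could be mistaken for solvent effects.

The acceptance test demonstrates neither negligible protons nor the fast limit. In theory, averaging could reduce a 0.14 mT width to 0.10 mT while finite hopping roughly restores it, so nitrogen-only simulations can fail afterwards. Unlike an intercept, the missing contribution needs its own measurement. Obtain the proton couplings by ENDOR and exchange the largest explicitly. Refit the monomer's residual width in each solvent using the expanded model, and hold it fixed when fitting rates.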